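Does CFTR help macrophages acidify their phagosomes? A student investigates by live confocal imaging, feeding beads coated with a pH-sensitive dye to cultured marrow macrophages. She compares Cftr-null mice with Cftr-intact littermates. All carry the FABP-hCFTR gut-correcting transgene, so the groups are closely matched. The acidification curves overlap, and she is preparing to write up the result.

1. Can she conclude that acidification is independent of CFTR?

No. The supposedly intestinal transgene is expressed in macrophages, so both groups probably contain human CFTR. It could mask a defect, although that is unproven.

2. Which change matters most?

She should repeat the imaging with null and wild-type littermates that lack the transgene.

3. How should she confirm deficiency?

She should test the cultures she images for mouse and human CFTR RNA, and for protein using an antibody recognizing both. Mouse-only assays would overlook the human product.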